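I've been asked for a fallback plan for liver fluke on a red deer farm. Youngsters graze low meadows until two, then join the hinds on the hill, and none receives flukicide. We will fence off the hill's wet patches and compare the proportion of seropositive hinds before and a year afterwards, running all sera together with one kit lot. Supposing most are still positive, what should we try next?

Assay drift is the obvious worry, but running both collections together takes care of it.

I'm more interested in our judging a block on new exposure by a marker that old exposure might sustain. Removing a source does nothing to what has already been acquired, so the readout can stand still even when the intervention works perfectly.

These hinds could have picked up flukes on the meadows, and no treatment has removed them. We might declare the fences a failure and abandon good hill grazing, while the youngsters go on being infected below.

Untreated dairy cows apparently can stay seropositive for years after infection as heifers, and in large numbers, probably because a few flukes live on. I don't know how closely red deer follow them, so the next job is to find out whether the hinds are acquiring anything new.

I'll ask for numerical antibody values from yearlings, newly joined hinds and the oldest hinds, plot them against age, and add coproantigen tests and egg counts. Modest values that fall with age, with little in the faeces, would suggest leftover infection. High values in old hinds, with strong antigen results and several shedders, would suggest reinfection. I won't borrow cattle cutoffs.

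To check, I'll follow uninfected, seronegative hinds kept solely on the hill, retesting blood in early winter and faeces in spring. If they convert, the hill needs more work. If they stay negative while youngsters convert, treatment and grazing changes should go to the youngsters.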